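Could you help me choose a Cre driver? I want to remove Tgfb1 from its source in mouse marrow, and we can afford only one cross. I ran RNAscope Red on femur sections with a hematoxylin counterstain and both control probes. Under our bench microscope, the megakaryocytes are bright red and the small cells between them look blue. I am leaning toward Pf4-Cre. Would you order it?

Reimage those slides through a TRITC/Cy3 filter before ordering mice. Tightly packed, hematoxylin-stained nuclei hide red dots in brightfield, so megakaryocytes can look like the sole source even when their neighbors express Tgfb1. The red product is already fluorescent.

Identify cells in brightfield, then count their dots in the matching fluorescence image, setting cutoffs from your negative probe at the same exposure. Accept a cell as undetected only if it falls below those cutoffs and your positive control worked. If expression proves widespread, a megakaryocyte-directed deletion could leave substantial sources intact.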